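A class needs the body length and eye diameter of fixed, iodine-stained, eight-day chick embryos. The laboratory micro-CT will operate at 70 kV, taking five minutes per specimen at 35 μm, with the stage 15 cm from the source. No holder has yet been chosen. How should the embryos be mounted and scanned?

Moist tissue in an X-ray cabinet raises the possibility of warming, and hence of shape changing during acquisition. To matter, enough heat must arrive to move structures by a visible amount. In submicron work, hours spent next to the source can blur single-cell layers, probably through radiant heat, and reflective Mylar around the tube is advisable.

These scans are brief, distant and coarse. Little heat will reach the embryo, and even a shift of one cell's width would be smaller than a voxel. Conventional mounting is therefore appropriate. Support each embryo in a closed plastic tube so that it stays moist and cannot slide, fix the tube rigidly, let it reach cabinet temperature, and scan.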